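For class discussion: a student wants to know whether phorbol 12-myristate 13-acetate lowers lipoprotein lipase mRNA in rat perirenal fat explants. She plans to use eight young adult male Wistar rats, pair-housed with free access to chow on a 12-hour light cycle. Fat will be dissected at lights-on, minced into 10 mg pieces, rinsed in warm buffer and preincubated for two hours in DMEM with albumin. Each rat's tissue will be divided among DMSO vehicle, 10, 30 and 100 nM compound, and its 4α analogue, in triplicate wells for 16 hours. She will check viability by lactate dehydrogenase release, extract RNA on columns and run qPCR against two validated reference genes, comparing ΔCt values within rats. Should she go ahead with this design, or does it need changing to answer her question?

Fat behaves differently from the cell monolayers in which phorbol esters are often used, so I would start with whether the compound reaches its target. It is lipophilic, and both albumin and triglyceride droplets will take up some of it, leaving a free concentration below the nominal one. However, it is active at low nanomolar levels, the doses extend to 100 nM, and 16 hours allows time to penetrate small pieces. This could shift the apparent potency, but she is not trying to measure a binding constant.

I also wonder whether the tissue will keep expressing the gene. Lipoprotein lipase responds to feeding and insulin, and its message may drift downward after excision as cutting provokes inflammatory signals. Still, it is abundant in adipose tissue, so I would expect a measurable baseline overnight. Dissection at a fixed time limits nutritional variation, and each rat's vehicle wells undergo the same drift. Pieces of 10 mg should be reasonably well oxygenated, while lactate dehydrogenase release would flag substantial toxicity.

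Prolonged exposure can deplete some protein kinase C isoforms after activating them, and stromal cells might relay an effect to adipocytes. Either would complicate a mechanistic claim, but she asks only whether the compound lowers this mRNA in explants. The inactive 4α analogue suitably checks for nonspecific effects. Similarly, the enzyme's extensive regulation after transcription matters only if she starts drawing conclusions about its activity.

Finally, fat yields little RNA and its lipid can interfere with columns. Even so, pieces this small are a manageable load and should supply enough for three qPCR targets. Two validated reference genes protect against unequal recovery, and comparing within rats suits the way the tissue is divided.

I think she should go ahead as designed. I am fairly confident that none of these risks is likely to mislead her about whether the compound lowers lipoprotein lipase mRNA at these doses after 16 hours.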